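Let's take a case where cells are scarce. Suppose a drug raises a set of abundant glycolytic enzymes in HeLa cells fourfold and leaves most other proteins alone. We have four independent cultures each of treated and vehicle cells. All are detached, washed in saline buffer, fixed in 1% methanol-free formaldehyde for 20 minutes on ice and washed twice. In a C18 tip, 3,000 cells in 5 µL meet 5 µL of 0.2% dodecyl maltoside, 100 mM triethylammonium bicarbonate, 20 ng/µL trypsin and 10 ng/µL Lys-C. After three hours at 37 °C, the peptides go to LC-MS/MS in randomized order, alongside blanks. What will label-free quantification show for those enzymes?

Formaldehyde reacts with lysines, so it could block some trypsin and Lys-C sites. However, 1% for 20 minutes on ice is mild fixation, and most sites should remain available. Your 3,000 cells contain roughly 0.6 µg of protein against 100 ng of trypsin and 50 ng of Lys-C, which is ample for three hours. Any extra missed cleavages should affect both groups similarly and largely cancel in each peptide's ratio. Hiding the effect would require a severalfold loss of recovery specifically in treated cells, across many peptides per enzyme, and there is no reason to expect that.

Normalization could have a modest effect because these enzymes are abundant. If they start at roughly 5% of total protein, quadrupling them raises the total by 15%, so scaling to total signal would give about 3.5-fold. Normalizing on median ratios or the unchanged majority avoids this.

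You should see the enzymes clearly raised by close to fourfold, about two log2 units, with most other proteins near no change. Slight compression is possible, but the fixation and digestion should work as planned.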